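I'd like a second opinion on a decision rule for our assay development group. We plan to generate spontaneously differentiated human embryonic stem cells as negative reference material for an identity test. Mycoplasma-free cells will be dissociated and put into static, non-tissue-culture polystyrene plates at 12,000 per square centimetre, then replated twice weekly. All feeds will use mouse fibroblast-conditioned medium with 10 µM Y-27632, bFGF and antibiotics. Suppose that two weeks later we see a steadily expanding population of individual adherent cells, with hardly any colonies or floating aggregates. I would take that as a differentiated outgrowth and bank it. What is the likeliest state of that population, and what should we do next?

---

What would make these cells differentiate? The plan seems to rely on poor attachment and loss of colonies. But fibroblast-conditioned medium with bFGF is a standard maintenance medium. Nothing here withdraws the signals for self-renewal.

Would dissociation kill the undifferentiated cells? Ordinarily it would kill many, but Y-27632 suppresses that death, and it is present at every feed. Would untreated plastic exclude them? Not reliably. Conditioned medium carries secreted matrix and other proteins that can adsorb to polystyrene and support attachment.

Why are there no colonies, then? ROCK inhibition lowers actomyosin tension and can leave stem cells spread out and loosely associated. Sparse seeding and frequent replating also limit colony formation. I can explain the appearance without any change in identity. The lack of aggregates also argues against differentiation through embryoid bodies.

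Could they be stray mouse fibroblasts? That is unlikely if the feeders were inactivated and the medium filtered. Could they be a mesenchymal derivative? Some might be, but steady expansion in maintenance medium fits continued self-renewal well.

So what is the likeliest state? I think these are largely undifferentiated, still pluripotent cells growing singly. I am moderately confident, and sure that morphology alone cannot qualify them as a negative reference.

I would hold the banking and run flow cytometry for OCT4 and TRA-1-60 against the parent line. If they are positive, as I expect, I would make the reference again in serum-containing medium without conditioning, bFGF or continued Y-27632. I would bank that material only after the same markers are lost.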